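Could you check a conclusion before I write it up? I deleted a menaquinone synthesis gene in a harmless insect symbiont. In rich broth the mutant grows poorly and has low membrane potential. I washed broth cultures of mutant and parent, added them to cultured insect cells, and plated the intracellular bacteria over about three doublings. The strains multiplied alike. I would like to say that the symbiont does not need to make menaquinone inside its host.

Early counts reflect the cofactor that bacteria bring with them. Menaquinone survives washing and is reused, so eight times the required amount covers three doublings. Your mutant could have too little for broth yet plenty for insect cells, where demand may differ. Repeat the assay with depleted bacteria.

1. Check whether the mutant needs menaquinone in defined medium. If so, find a dose that limits yield but preserves viability.
2. Pre-grow both strains in that medium with limiting and with ample menaquinone.
3. Assay each culture with and without menaquinone added back, titrating that dose separately.
4. Score entry on its own, calculate doublings as log2(final count/count after entry), and sample longer to catch a plateau.

If only the depleted mutant fails and add-back rescues it, carryover probably hid a need for synthesis. If it keeps pace for many generations, the gene is dispensable there. Evidence for this masking is narrow and indirect, so let these controls decide. For now, report only that no defect appeared over three doublings after broth preculture.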